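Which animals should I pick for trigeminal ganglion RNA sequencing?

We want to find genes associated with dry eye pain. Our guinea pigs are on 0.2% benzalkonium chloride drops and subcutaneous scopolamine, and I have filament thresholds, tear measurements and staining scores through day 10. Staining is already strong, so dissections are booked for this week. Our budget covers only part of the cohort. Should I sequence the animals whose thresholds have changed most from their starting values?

Move the dissections to about day 21, and keep giving both agents until collection. At day 10, the animals with the largest changes are probably the most numb. This regimen first produces epithelial injury, edema and sometimes ulcers, with very little touch response. Hypersensitivity follows under the same dosing. Sequencing now risks labeling an acute injury response as your pain signature.

Have your veterinarian follow the eyes in the meantime, with agreed endpoints for worsening ulcers. On day 21, record spontaneous blinking and eyelid opening first. Then reduce the filament from 60 mm, 5 mm at a time, until two of three touches evoke blinks. Expect something near 50 mm, versus 25–30 mm in saline controls.

Choose randomly among animals that are more sensitive than controls, still have dry eye signs, and are largely free of edema and ulcers. Collect controls alongside them. Animals that fall short need a welfare review and later retesting.

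The timing comes from a single laboratory and the turning point is unmapped, so verify the phenotype before taking tissue.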